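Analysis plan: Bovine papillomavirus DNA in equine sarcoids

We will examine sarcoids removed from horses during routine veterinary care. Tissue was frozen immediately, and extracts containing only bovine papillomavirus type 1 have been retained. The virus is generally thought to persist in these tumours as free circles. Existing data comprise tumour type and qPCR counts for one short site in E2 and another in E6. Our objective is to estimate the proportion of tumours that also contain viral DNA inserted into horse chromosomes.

Coverage. The primary measurement will span the viral genome from E1 through L1. A break lowers a qPCR count only if it interrupts that amplicon, so the existing E2 data could appear to confirm episomal persistence while missing openings almost anywhere else. We will design five type-specific hydrolysis-probe amplicons of approximately 1–2 kb, covering E1, E2, E4/E5, L2 and L1 with minimal gaps. An E6/E7 amplicon of comparable length will be the denominator, limiting bias from fragmentation.

Quantification. Degraded extracts will be excluded. Targets will be amplified individually with extended elongation, and each must show acceptable efficiency on its own standard curve.

Classification. The statistic will be R = minimum(tile copies ÷ E6/E7 copies), because one interrupted tile is sufficient evidence of disruption. Tumours will provisionally be presumed episomal when R exceeds 0.9, mixed at 0.1–0.9, and integrated below 0.1. These thresholds come from human cervical testing and are not established for horses. Intact circular controls in horse DNA will therefore be processed repeatedly alongside specimens, and the upper threshold will be reduced if they score below it.

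Viral load. Copies per cell will equal twice the E6/E7 count divided by that of a single-copy equine gene. Negative results above a few dozen copies per cell will be flagged and tabulated separately, since plentiful circles can obscure a rare insertion.

Verification. A subset from every category, including flagged negatives, will undergo junction sequencing. We will check that E6/E7 is retained and that breakpoints agree with depleted tiles. An unsuccessful ligation-mediated PCR will be repeated on fresh DNA, including with a second restriction enzyme, before a ratio call is considered false.

Reporting. We will give the proportion of mixed or integrated tumours with a confidence interval, distinguishing confirmed from unconfirmed calls. Episomes with deletions may inflate this estimate, whereas high loads and full-length tandem insertions may reduce it.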